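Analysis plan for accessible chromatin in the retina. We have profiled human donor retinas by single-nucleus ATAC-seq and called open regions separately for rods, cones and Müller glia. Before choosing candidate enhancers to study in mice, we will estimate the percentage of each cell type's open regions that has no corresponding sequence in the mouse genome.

Every region will go through both liftOver (minMatch 0.1) and the independently built Ensembl EPO mammalian alignment, on matching assemblies. One base aligned to a mouse base will suffice in EPO. Only regions that fail both will count as non-alignable.

Even permissive liftOver would inflate this percentage, because its chains omit many regions that other pipelines align. Equal mapping rates will not justify dropping a source, since each can miss different regions. For each cell type, we will report the numbers placed by both, each alone, and neither.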